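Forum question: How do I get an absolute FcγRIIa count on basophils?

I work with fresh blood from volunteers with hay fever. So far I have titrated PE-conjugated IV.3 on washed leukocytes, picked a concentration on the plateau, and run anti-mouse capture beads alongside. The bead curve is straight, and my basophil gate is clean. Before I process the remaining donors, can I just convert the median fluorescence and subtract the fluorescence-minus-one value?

Best answer: Not yet. Saturating IV.3 also binds FcγRIIb, which basophils carry in roughly tenfold excess, so even modest binding could double your count. Subtraction won't remove it, and dilution undercounts FcγRIIa.

In every measurement tube, on ice with azide, add Human TruStain FcX, then unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL to cover FcγRIIb. After about 15 minutes, add IV.3 without washing. Fc block alone won't suffice.

Results differ between labs, so compare tubes with and without 2B6. B cells should drop to near background while monocytes barely change.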